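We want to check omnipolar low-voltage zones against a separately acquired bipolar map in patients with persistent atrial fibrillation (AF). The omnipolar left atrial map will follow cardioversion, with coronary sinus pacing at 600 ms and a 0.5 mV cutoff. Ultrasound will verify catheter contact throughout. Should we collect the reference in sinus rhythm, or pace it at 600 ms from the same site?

Poor contact is most people's first concern, but you're verifying that.

A restful reference can also miss faults that surface under exertion. Steroid-weakened zebrafish muscle can look intact until the larvae are warmed, probably because harder swimming tears it. Similarly, zones mapped during AF often vanish at 600 ms and return at 250 ms, so distinguishing fixed, functional and unconfirmed zones requires two rates.

For that to mislead you, however, the original map must be made at a faster rate than its reference. Yours is itself paced at 600 ms, so no demand is withdrawn. Choose the ordinary 600 ms reference, which matches both rate and wavefront direction, whereas sinus rhythm could change both.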